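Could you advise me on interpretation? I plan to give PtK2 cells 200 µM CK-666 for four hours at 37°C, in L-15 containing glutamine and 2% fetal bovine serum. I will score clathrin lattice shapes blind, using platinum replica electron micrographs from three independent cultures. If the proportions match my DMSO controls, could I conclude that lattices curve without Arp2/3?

Your conclusion assumes that impairing something is as good as removing it. Often enough function survives to make it look dispensable. In the yeast proteasome, trimming one residue from the docking tail of the Rpt2 subunit leaves the assembly apparently stable under challenge, possibly because the stump still binds. Its contribution appears when all three docking residues go.

Your treatment resembles the trimmed tail. Even at 2% serum, as at 10%, plenty of branched actin survives CK-666, perhaps because serum inactivates the drug or activates Arp2/3. Unchanged shapes could therefore reflect the very activity you meant to eliminate.

Hold the cells in 0.1% serum for about 18 hours, and keep that level during your four hours at 200 µM. Put the DMSO group through the same media, as low serum itself favours flat lattices. Then use your micrographs to count lattices touching branched actin in each group. Unbranched filaments will persist, but most treated lattices should be free of branched networks. If those are still common, matching shapes settle nothing.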